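Someone purifying an antibody fragment from bovine plasma would naturally take a symmetrical size-exclusion peak for pure product. Yet bovine light chains, paired to a similar size, can emerge inside it. They show up when individual fractions are run on high-resolution gels.

Likewise, macrophage-like cells infected with mycobacteria can cut the cell-death protein gasdermin D into two nearly equal fragments. Only one matches the pore-forming form, so measuring them as one blot band overstates activation.

In both cases, the expected molecule gets credit for everything at its position.

**Exercise**

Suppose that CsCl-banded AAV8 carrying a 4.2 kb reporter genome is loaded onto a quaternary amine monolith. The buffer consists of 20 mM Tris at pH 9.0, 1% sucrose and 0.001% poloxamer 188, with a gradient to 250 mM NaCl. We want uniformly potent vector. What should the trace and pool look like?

**Answer**

Here too, position alone defines the product among close relatives.

| Expected species | Hidden companion | Shared property |
|---|---|---|
| Antibody fragment | Light chains | Size |
| Pore-forming fragment | Second fragment | Gel mobility |
| Normal full capsid | Full capsid exposing VP1's N-terminus | Density and, in this buffer, elution |

Expect one dominant peak that overstates uniformity. Its hidden capsids appear less potent, although that evidence is thin. Unlike the other companions, they differ mainly in conformation, with only slightly more deamidation, so a denaturing gel is the wrong test.

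For AAV8, magnesium controls whether they separate. Add 10 mM MgCl₂ to both running buffers, since 2 mM is unverified, and dilute the feed without it. Any remaining empties should then elute first, followed by normal full capsids and a distinct late peak. Pool the main full peak alone and neutralize it promptly.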